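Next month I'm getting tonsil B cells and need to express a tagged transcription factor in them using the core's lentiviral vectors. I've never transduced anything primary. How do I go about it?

Ask the core now for baboon envelope (BaEV) pseudotyped vector, because standard VSV-G transduces primary B cells poorly, even after activation. Measles or modified GALV envelopes are good alternatives, with GALV particularly useful for germinal centre cells. Request concentrated stock with an EF1α or SFFV promoter and a GFP reporter, plus a GFP-only control.

Working at BSL-2, mince the tonsil, separate on Ficoll and isolate B cells by negative selection, freezing spares. Include antibiotics, since tonsils are not sterile. Activate for 24 to 48 hours at 1 million cells/mL in RPMI with 10% FBS, multimeric CD40L and about 20 ng/mL IL-4. Germinal centre cells die quickly and do better straight on CD40L feeders with IL-21, though this encourages plasma cell differentiation.

Pilot the GFP control at MOIs of 1, 5 and 20, using 100,000 cells per well in a RetroNectin-coated, untreated 96-well plate. Spin at 800 to 1,000 g for an hour at 32°C, and replace the medium next morning, keeping the stimulation going.

Measure GFP and viability on day four or five against mock cells, then repeat with your construct and confirm the tag by blot or intracellular staining. If efficiency is low, sort the positives. If the core only offers VSV-G and a few days of expression is enough, electroporate mRNA instead.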